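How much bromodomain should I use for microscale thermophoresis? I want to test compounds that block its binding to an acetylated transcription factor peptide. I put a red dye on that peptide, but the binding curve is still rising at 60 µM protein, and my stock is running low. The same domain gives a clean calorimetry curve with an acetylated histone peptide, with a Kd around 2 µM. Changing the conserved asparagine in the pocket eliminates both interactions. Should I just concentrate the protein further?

A thermophoresis trace averages the behavior of free and bound fluorescent molecules. A competitor changes it by releasing bound tracer, so a mostly free tracer gives little response. Adding protein restores the signal but makes inhibitors look weaker.

Move the dye to the histone peptide. It binds more tightly, and your mutant suggests that it uses the same pocket. Keep its tested boundaries, check that it stays soluble once labeled, and measure its Kd in your capillaries.

Use total protein P = Kd × f/(1 − f) + f × L, with bound fraction f near 0.5 and total tracer L. If the affinity survives labeling, you will need about 2 µM.

Next, titrate the unlabeled transcription factor peptide toward twenty times its expected inhibition constant, as solubility allows. The signal should fall sigmoidally toward the free-tracer value. That establishes competition and gives you a positive control. Obtain affinities from a full competitive fit.

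Finally, retest hits against the transcription factor itself. Compounds that block only its particular contacts may escape this assay.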